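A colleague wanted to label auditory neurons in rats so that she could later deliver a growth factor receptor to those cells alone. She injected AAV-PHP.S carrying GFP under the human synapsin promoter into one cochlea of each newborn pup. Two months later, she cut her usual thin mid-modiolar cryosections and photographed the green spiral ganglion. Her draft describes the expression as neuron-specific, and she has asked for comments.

The images cannot yet support that description. In neonatally injected gerbils, this capsid and promoter can label most inner hair cells as well as neurons. A thin mid-modiolar section crosses the hair cell row and catches only a few cells per turn, so such labelling is easily overlooked. The gerbil evidence is limited and rats may differ, so she should check directly.

She should fix and decalcify further cochleae, then cut 220 µm vibratome sections perpendicular to the modiolus. For each turn, she should keep a section containing both the hair cell row and its neurons. She can stain for GFP, parvalbumin for neurons and calretinin for inner hair cells, allowing 72 hours for primaries and 48 for secondaries. Calretinin also marks some neurons, so position matters.

After clearing and confocal imaging, she should count neurons per ganglion volume and hair cells per 100 µm of row. A hair cell is positive if its GFP exceeds the non-neural background mean plus two standard deviations. She should report labelled fractions for both populations and compare total densities with untreated rats, because cell loss can flatter percentages.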